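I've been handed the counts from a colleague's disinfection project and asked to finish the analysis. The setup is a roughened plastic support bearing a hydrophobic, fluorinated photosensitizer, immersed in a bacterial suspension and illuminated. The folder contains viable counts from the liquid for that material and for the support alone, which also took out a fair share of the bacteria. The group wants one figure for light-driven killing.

My instinct is to subtract the support-only result. But would that loss happen in the coated vessel? The cells there meet a different surface. I might guess that a hydrophobic one grabs even more of them, yet fluorinated coatings can leave almost all of them in suspension. In that case I'd be deducting a nonexistent background and underselling the sensitizer.

So I need both materials in darkness as well as light, in triplicate or better, with the same roughness, packing, aeration, temperature and sampling schedule. I'll convert each run to log10(initial/final).

The coated light-minus-dark difference is my starting figure. From it I'll remove only the bare light-minus-dark difference, which represents damage from the lamp. That assumes these processes act independently.

If darkness leaves the coated counts flat and the two bare runs match, I'll keep virtually the entire reduction and list the bare loss by itself.

The support for low adhesion amounts to one strain and one coating, so I can't presume it. A sizeable coated dark loss would mean plating the attached cells too and comparing total survivors.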